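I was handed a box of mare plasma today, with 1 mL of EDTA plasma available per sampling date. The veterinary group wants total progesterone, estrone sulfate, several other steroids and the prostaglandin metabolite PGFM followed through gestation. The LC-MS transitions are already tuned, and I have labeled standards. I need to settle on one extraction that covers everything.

I could reach for MTBE, but I would lose essentially all the conjugates and around nine tenths of the prostaglandin metabolites. Strong anion exchange might never release the sulfates. HLB suits the range, although alone it can pass enough protein to foul my column.

That means precipitating, and my main worry is throwing bound hormone away with the pellet. Phosphoric acid is tempting, yet it can make recovery worse. I will break down the proteins enzymatically first, which probably lets their cargo go.

1. I will equilibrate 1 mL of plasma with the standards for 5 minutes at 4 °C.
2. I will add 20 µL of 20 mg/mL proteinase K and 20 µL of 0.25 M CaCl2, with no acid, and shake vigorously for 15 minutes at 37 °C.
3. The digest gets 500 µL of 0.1 M ZnSO4 and 1 mL of cold methanol, followed by 10 minutes of shaking and 10 minutes at 3,200 × g, both at 4 °C.
4. I will mix 1.5 mL of supernatant with 0.9 mL of water. At roughly 25% methanol, it can go directly onto about 40 mg of conditioned HLB.
5. After 2 mL washes of water and then 5% acetonitrile, I will elute in 2 mL of acetonitrile.

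Support for the digestion is thin, and I cannot assume the benefit holds in horses. I will test three spike levels with and without enzyme. Recovery is 100 × (raw area spiked before preparation)/(raw area spiked afterwards), corrected for native signal and for transferring only about 59% of the liquid. Internal standard ratios would hide the losses.

Spikes may not bind like native hormone, so I also want endogenous yields from pregnant and nonpregnant mares, a digestion time course, an enzyme blank and a reference plasma. If the vets later request parent prostaglandins, those will need stability checks at 37 °C.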